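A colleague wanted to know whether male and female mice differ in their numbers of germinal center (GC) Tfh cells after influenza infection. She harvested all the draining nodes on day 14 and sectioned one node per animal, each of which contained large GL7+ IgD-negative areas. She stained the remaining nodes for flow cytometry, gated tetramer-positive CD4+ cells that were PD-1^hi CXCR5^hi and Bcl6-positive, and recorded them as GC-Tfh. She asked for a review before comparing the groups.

Her gate is appropriate, and she can make the comparison as planned.

This way of counting goes wrong when samples are taken before GCs have formed. Around days 6–7 of influenza infection, many cells are already PD-1^hi CXCR5^hi and score as Bcl6-positive, although they hold only about as much Bcl6 as intermediate PD-1+ CXCR5+ cells. The much higher level of true GC-Tfh cells comes later, with differentiation that requires B cells. An experiment covering that early window needs Bcl6 intensities and evidence of GCs to tell the stages apart.

Her samples all come from day 14, around the GC peak, and every animal has GCs on its sections. There is no pre-GC sample to mislabel, and she makes no claim about when the cells first appear. The ordinary analysis applies.

1. Select live, single CD4+ cells, excluding B cell markers so that T–B conjugates do not enter the count.
2. Keep the CD44^hi tetramer-positive cells.
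3. Apply the same PD-1^hi CXCR5^hi boundary to both sexes, and set Bcl6 positivity against naive CD4+ cells.
4. Express GC-Tfh cells as a percentage of tetramer-positive cells in each mouse.
5. Multiply their fraction of live cells by the live cell count of the suspension to obtain absolute numbers, provided that equivalent nodes were pooled from each animal.
6. Compare males with females, treating each mouse as one observation, and report the difference with a confidence interval.

Reports on how Bcl6 tracks this gate are not uniform across labs, so she should glance at her existing Bcl6 histograms to see that the gated cells are the brightest. That requires no further animals or staining. She can keep the GC-Tfh label and state the harvest day and the histology in the figure legend.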